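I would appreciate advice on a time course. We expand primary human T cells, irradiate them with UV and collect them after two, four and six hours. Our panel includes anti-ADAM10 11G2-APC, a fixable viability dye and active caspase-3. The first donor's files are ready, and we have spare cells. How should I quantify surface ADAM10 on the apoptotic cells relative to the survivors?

Your APC signal arises when 11G2 reaches ADAM10's disintegrin domain. During apoptosis, phosphatidylserine appears outside the cell and probably draws that domain out of reach. Staining can nearly vanish while ADAM10-dependent shedding grows, so your current files show only epitope accessibility.

Use the spare cells to establish an independent measurement. Sort intact annexin V-positive and annexin V-negative fractions, surface-biotinylate equal numbers on ice, quench, lyse and examine streptavidin-captured mature ADAM10 on a denaturing blot. Include no-biotin and cytosolic-protein controls. Use this result and knockout cells to validate an antibody against another extracellular epitope.

Then repeat the time course with both antibodies in parallel. Stain cold with viability dye and annexin V in calcium buffer before fixing and permeabilizing for caspase-3. At each time, calculate (apoptotic signal − apoptotic background) / (live signal − live background) among dye-excluding cells.

If 11G2 falls much further, masking is likely. If both fall together, real loss is supported. Keep both possibilities open, because the mechanism is unproven.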